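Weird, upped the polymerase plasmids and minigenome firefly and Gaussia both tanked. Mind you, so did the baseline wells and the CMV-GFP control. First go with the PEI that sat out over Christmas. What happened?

It's most likely the PEI. The baseline wells didn't get extra polymerase and CMV-GFP doesn't depend on it, so the transfection failed across the board. This run can't tell you whether more polymerase helps or hurts.

In order, I'd consider these:

- The PEI has gone off. Solutions can tolerate some time at room temperature, but it's the shared change, and precipitation or contamination would do this. Use an aliquot that was stored properly, or make fresh at 1 mg/ml, pH about 7, and filter it.
- The cells are in poor shape after the break. Overgrown or just-thawed cultures transfect badly, so give them two or three passages and use them at 60 to 80% confluence.
- Something went wrong with the complexes, such as serum in the diluent or a slip in a shared dilution. Use about 3 µg PEI per µg DNA in Opti-MEM or serum-free medium, and leave for 15 minutes before adding.

The quickest check is CMV-GFP alone in the same cells with the old PEI, fresh PEI and, if you can borrow some, a lipid reagent. You'll know in 24 hours. If only the old PEI fails, bin it. If only the lipid works, look at the PEI batch and ratio. If everything fails, try someone else's healthy cells and a known good GFP prep, and test yours for mycoplasma.

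To save a round, put your baseline and higher-polymerase mixes on that plate with the fresh PEI. Hold total DNA constant with empty vector, and include a well missing one polymerase subunit for background. If the baseline recovers but the higher dose stays low, you have a separate dose effect, so go back to the original amounts and step up twofold at a time. If this is influenza, raise NP in proportion, since extra polymerase alone can lower raw counts, possibly by leaving NP in short supply.

Once you have a batch that works, freeze it in small aliquots and keep just the current one in the fridge.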